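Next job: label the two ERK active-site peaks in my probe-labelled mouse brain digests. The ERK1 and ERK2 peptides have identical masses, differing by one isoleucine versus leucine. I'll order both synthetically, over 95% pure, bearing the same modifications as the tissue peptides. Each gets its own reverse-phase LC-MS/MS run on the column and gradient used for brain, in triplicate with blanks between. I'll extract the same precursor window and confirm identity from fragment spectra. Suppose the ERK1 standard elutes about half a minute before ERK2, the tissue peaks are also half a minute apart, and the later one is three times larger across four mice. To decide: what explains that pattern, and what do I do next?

Let's start with what identifies each peak. Ordinary fragment spectra confirm the shared sequence and modification site, but cannot tell isoleucine from leucine. Our assignment therefore rests on elution order.

Could drift between runs have created that order? It would have to approach half a minute and consistently favour one standard across triplicates. Random drift would show as scatter, and alternating the injections would expose a steady trend. The same gap also appears within each tissue run, where between-run drift cannot contribute. Isoleucine peptides usually elute slightly before their leucine counterparts, which fits ERK1 carrying the isoleucine. A reversal is unlikely.

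What else differs? Our standards are clean, while the tissue peptides arrive in a digest that can shift retention. But two nearly identical peptides with the same modifications should shift together, preserving their order. Ion suppression need not cancel so neatly, because different background compounds elute with each peak. Still, it would have to be about threefold and selective to create our whole difference. A modest bias is more plausible, and ERK2 is already known to be the more abundant isoform in brain.

So we label the earlier peak ERK1 and the later, larger one ERK2. The isoleucine/leucine difference explains the separation, and greater ERK2 abundance most likely explains the roughly threefold signal. Next, we can spike each standard separately into a brain digest at about the endogenous level. ERK1 should enlarge only the first peak and ERK2 only the second, confirming the labels in the real matrix. We can then integrate them separately, reporting the ratio as probe-labelled peptide signal, which does not by itself measure kinase activation.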